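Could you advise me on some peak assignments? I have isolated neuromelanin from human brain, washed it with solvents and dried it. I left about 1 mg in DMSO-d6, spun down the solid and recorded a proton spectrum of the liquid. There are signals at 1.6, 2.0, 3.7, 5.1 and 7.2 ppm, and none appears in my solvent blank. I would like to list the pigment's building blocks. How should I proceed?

Keep that pellet, and hold off on the list. Only about 5% of the pigment dissolves, so loosely associated traces can look like major constituents. Your blank cannot reveal them, because they arrive with the solid.

1. Extract the same pellet two or three more times, each time stirring very slowly for 48 hours in 0.7 mL of fresh DMSO-d6. You need no sonication.
2. Centrifuge and measure each clear supernatant identically, using WATERGATE water suppression, 1.5 Hz line broadening and about 8,000 scans at 400 MHz.
3. Compare the series. Dolichol signals at 1.6, 2.0 and 5.1 ppm should persist. Expect 7.2 ppm to vanish, so do not call it melanin. The 3.7 ppm peak, probably associated protein, should also wash out.
4. Record water-suppressed DOSY, and distrust anything diffusing faster than the 5.1 ppm signal.
5. Confirm the surviving assignments by COSY and HSQC.

Your list will mainly contain lipids, since the proton-poor melanic part is effectively invisible. Persistence suggests covalent attachment but does not prove it.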